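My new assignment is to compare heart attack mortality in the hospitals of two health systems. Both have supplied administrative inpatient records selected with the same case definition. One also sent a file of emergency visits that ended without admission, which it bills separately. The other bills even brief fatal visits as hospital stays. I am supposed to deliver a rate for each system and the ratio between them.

The separately billed emergency visits catch my eye. They can contain early deaths that the other system counts among its inpatients, making that system look worse for recording more. Even a few matter, because every one is a death.

I will count emergency deaths without admission that list infarction first, E, leaving out transfers and live discharges. For the system that omits them, I will calculate (D + E)/(N + E), where N counts inpatient cases and D their hospital deaths within 30 days. The other keeps D/N. I will report both the original and the aligned ratio.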